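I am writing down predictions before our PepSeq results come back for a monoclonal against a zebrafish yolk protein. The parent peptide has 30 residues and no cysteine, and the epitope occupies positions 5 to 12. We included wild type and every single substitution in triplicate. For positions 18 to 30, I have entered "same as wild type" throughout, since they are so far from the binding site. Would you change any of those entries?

Yes, change every cysteine entry to "lower". A lone cysteine tends to reduce PepSeq enrichment even at distant positions, so do not count on a boost from dimers. For the other replacements, write "may shift substantially either way, with no trend by amino acid".

When the results arrive, divide each flanking variant's Z by wild-type Z. The median cysteine ratio estimates the penalty, which is worth checking because few antibodies support it. The spread of the other ratios measures context effects. Neither kind of change alone identifies a contact.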